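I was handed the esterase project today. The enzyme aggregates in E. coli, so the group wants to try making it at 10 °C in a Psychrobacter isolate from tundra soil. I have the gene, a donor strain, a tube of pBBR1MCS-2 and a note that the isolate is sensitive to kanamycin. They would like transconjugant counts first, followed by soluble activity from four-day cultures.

I need to get a shuttle with a native Psychrobacter replicon and try it empty before I clone anything. Nobody has shown that our tube of pBBR1MCS-2 will replicate in this isolate, and in this genus it sometimes does not. I could spend weeks delivering DNA that simply gets diluted away.

I'll request pPS-BR. My fallback is to add a native plasmid's replication gene, promoter and origin to our vector, choosing a module unrelated to any plasmid the isolate already carries.

I shouldn't write off the plain vector, though. Labs have had different outcomes, and it works in at least one strain. I'll mate both and calculate transconjugants per recipient. If only the shuttle gives colonies, I'll suspect replication. Two blanks would send me to a permissive host to check my donors, and then to selection, restriction and other replicons.

Once I have purified colonies, I want intact plasmid back out of them, plus the fraction still resistant after four days without antibiotic. The esterase can go in after that.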